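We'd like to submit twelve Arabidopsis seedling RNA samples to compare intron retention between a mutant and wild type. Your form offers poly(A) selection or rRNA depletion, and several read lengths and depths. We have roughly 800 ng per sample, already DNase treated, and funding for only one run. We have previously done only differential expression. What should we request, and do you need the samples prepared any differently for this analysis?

Request stranded poly(A) libraries with paired-end 150 bp reads, aiming for 50 to 60 million read pairs per sample. Intron retention needs more depth than differential expression because it relies on reads within introns and across their boundaries. Poly(A) selection also reduces nascent RNA, which can look like retention.

Choose rRNA depletion instead if you expect the mutant to affect polyadenylation or want to study co-transcriptional splicing. It needs a plant-specific kit covering chloroplast and mitochondrial rRNA, and nearer 80 to 100 million pairs.

Your 800 ng is enough for either, and preparation is much the same:

- Send at least 500 ng in nuclease-free water on dry ice, quantified by Qubit, and keep the rest for RT-PCR validation.
- Check for residual DNA with a no-RT qPCR, since it mimics retained introns. Repeat the DNase treatment only if needed.
- Aim for a RIN of about 7 or higher and similar traces across samples. Chloroplast rRNA can lower the score of intact seedling RNA.
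- Ask for all twelve libraries to be prepared together and pooled across lanes.

If the budget is tight, keep all the replicates and drop to about 40 million pairs. For analysis, align with STAR, lowering the maximum intron length to around 10 kb for Arabidopsis, then use IRFinder or rMATS.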